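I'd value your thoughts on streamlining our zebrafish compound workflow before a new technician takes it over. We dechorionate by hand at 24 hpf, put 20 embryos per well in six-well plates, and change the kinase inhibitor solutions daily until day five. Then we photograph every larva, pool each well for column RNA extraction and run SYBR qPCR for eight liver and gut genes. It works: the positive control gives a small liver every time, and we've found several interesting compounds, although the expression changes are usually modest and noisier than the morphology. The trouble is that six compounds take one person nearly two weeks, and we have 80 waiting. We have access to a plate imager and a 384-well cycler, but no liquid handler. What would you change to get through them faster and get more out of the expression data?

I'd screen all 80 by imaging and reserve qPCR for the hits. Drop hand dechorionation after one comparison with your positive control and existing hits, since most small molecules cross the chorion and larvae hatch by about day three. If it matters, use batch pronase.

Put one embryo per well in 96-well plates with 200 µL, using 8 to 12 per condition at perhaps 1, 3 and 10 µM, with matched DMSO and the positive control on every plate. Test dosing once, or refreshing only at day three with a multichannel. Image under tricaine, ideally in a fabp10a fluorescent reporter line, and normalize liver area to body length to flag general delay. Staggered batches of 10 to 15 compounds a week should be realistic.

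Your expression changes are probably modest because whole-larva RNA dilutes the organs, and tissue markers largely report organ size. For hits, use three or four pools from independent clutches, harvested at the same time of day, and normalize to two validated reference genes. Add a harvest about 4 to 6 hours after the first dose to catch responses that precede shrinkage, starting some siblings later if your genes aren't yet expressed. With some inhibitors, kinase activity recovers despite daily changes, so day five expression can weaken or reverse while the defect persists. Where the target is known, check by blotting a phosphorylated substrate at both harvests against same-age DMSO controls. Take the direction of regulation from the earliest inhibited sample, since transcripts can rebound even under continued inhibition.

Use 96-well RNA extraction and 10 µL reactions on the 384-well cycler. For the best few compounds, RNA-seq on dissected livers or sorted cells will tell you more than additional whole-larva qPCR.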